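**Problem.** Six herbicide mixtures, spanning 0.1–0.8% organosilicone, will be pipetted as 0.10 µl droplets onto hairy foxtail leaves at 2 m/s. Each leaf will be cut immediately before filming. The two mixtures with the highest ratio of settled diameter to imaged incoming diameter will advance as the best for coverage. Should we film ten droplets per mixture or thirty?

**Working.** Wilting during a longer session is no concern, because every leaf is fresh. More important is that selection rests on a size correction. When a correction grows faster than the thing it should represent, it penalises good candidates however often they are measured. Protein interaction screens can bury well-expressed pairs in this way, dividing by abundance controls that rise more steeply than background.

Incoming diameter is meant to represent the amount of liquid. Yet pipetted droplets may include air bubbles, seemingly more often as surfactant increases. Their ratios can then drop while coverage improves, and thirty replicates would only lend confidence to the wrong shortlist.

Select on directly measured, settled area at equal liquid volume, taking any normalising diameter from that volume, here 0.576 mm. Pilot ten droplets per mixture across several leaves, checking the frames for bubbles, and set the final replication from the scatter in area.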